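How can a count overlook cells that are sitting in plain view? Virologists meet this when using a virus that makes infected cells fluoresce. Dying cells go dark and are scored as uninfected, though their clustered nuclei give them away. A label is only useful while its owner keeps it.

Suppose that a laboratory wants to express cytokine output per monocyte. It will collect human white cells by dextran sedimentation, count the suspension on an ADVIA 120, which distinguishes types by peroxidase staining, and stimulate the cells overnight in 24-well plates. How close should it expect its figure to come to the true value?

This plan also trusts a label after an experience that can remove it, which invites mistaken identity. The enzyme myeloperoxidase stands in for fluorescence, and isolation for the infection. Neutrophils, the commonest white cells, release some enzyme even when gently separated, and the analyser files the faintest as monocytes. Output per monocyte will therefore come out too low, by no fixed amount.

The laboratory should use the machine only for the total, through its unaffected nuclear, or baso, channel. Nuclei aren't the whole answer this time, because that channel groups monocytes with lymphocytes. It should measure the monocyte fraction by flow cytometry with lineage antibodies, multiply by the cells per well, and divide cytokine output by that number.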